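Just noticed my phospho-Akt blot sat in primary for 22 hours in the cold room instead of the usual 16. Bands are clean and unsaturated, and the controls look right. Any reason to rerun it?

No, there's no reason to rerun it. Both 16 and 22 hours are ordinary overnight incubations in the cold. The extra time might give slightly more signal or background, but clean, unsaturated bands and well-behaved controls show that it did no harm.

Every lane had the same incubation, so comparisons within the blot hold. Quantify as usual against total Akt, and if you're combining it with other blots, express each relative to its own control, as you would anyway. Note the 22 hours in your records and use the result.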